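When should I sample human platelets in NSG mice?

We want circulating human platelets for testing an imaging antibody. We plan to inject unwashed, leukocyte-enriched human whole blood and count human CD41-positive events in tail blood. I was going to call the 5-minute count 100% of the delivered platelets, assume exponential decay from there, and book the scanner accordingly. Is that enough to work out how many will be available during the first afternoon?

Expect your counts to go up before they go down. Human cells are partly sequestered within minutes of entering an NSG mouse, so with your preparation the 5-minute count is likely to be near a low point. Red cells normalized to it tend to exceed 100% over the next 2–4 hours, apparently by re-entering the blood, and platelets behave similarly. You won't see the preceding drop, and an exponential would point in the wrong direction.

Before booking, run a pilot with closely spaced samples from 1 minute, continuing through 4 hours. Keep dose, mouse weight and processing constant, since washing weakens the rebound.

Put about 20 µl of washed fluorescent mouse red cells in the inoculum, and count human platelets per tracer cell before injecting, using settings that capture both. Divide the same ratio in each bleed by that starting value to get the fraction available. If platelets climb while the tracer holds level, sampling error is an unlikely explanation.

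Supporting data are slim and the rise varies widely, so let your pilot choose the scanning window.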